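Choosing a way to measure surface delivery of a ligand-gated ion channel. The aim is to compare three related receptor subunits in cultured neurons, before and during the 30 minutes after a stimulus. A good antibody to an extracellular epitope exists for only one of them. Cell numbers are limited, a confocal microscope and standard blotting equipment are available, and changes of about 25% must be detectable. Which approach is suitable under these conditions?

I would put the same small extracellular tag on all three subunits and measure surface staining by confocal microscopy. One antibody then serves for all three, and imaging needs few cells.

1. Insert an HA or ALFA tag at an exposed site, usually just after the signal peptide. Express at low levels, preferably by lentivirus, with a fluorescent cell fill.
2. Check that each tagged channel functions like its untagged version, since a tag tolerated by one subunit may disturb assembly of another and mimic a trafficking difference. Use your good antibody to confirm that the tagged version of that subunit responds like the endogenous one.
3. Fix sister coverslips before stimulation and at 5, 15 and 30 minutes, alongside mock-stimulated controls. Use 4% paraformaldehyde with 4% sucrose for about 8 minutes.
4. Stain surface tag without detergent, then permeabilise and stain the remaining pool in another colour. A MAP2 antibody applied before permeabilisation reveals leaky cells.
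5. Image blind at fixed, unsaturated settings, and normalise each subunit's surface-to-internal ratio to its own baseline.
6. Start with 15 to 20 neurons per condition in each of four to six independent cultures. Treat culture as the replicate, and use pilot variability to check your power for a 25% change.

This measures net surface accumulation. To isolate delivery, block existing surface tag on live cells with unlabelled anti-ALFA nanobody, stimulate, then detect new arrivals with the fluorescent version. A coverslip stained immediately after blocking should be nearly blank.

Superecliptic pHluorin tags are better if you need minute-by-minute kinetics, with each neuron as its own control, although fluorescence from the endoplasmic reticulum and stimulus-induced pH changes can distort a 25% effect. An extracellular HaloTag with two impermeant dyes largely avoids both problems.

Surface biotinylation is preferable for untagged, endogenous receptors if you have blotting antibodies for each. It needs many more cells and 25% is close to blot variability, so I'd reserve it for confirming your main result.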